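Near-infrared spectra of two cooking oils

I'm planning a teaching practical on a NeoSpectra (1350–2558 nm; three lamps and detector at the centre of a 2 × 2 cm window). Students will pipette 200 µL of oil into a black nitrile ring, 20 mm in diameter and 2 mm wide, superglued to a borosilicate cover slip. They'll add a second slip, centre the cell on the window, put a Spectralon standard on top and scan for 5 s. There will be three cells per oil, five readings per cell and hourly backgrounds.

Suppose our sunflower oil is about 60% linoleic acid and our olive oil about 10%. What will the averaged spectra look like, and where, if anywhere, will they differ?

Let's trace the light: it passes up through the oil, scatters off the Spectralon and returns. Taking the ring's opening as 16 mm, 200 µL gives us an average depth of about 1 mm, crossed twice. Thin borosilicate absorbs very little here.

Could the ring or glue add a signal? Both contain C–H bonds, but they sit about 8 mm from the central optics, and black rubber returns little light. To imitate an oil difference, they would need to contribute appreciably and differ systematically between oils. We can dismiss that for centred cells with the glue kept at the rim.

The meniscus matters a little more, because it thins the centre and varies the path between cells. That mainly scales the bands, so we should keep cells level, avoid central bubbles and normalise before comparing shapes.

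We therefore expect two very similar triglyceride spectra, with weak bands around 1390–1420 nm, a clear C–H overtone pair near 1725 and 1760 nm, and very strong combination bands near 2310 and 2350 nm, which may flatten at this path length. Sunflower oil has roughly one and a half times as many cis double bonds, so it should absorb more near 2140–2180 nm and around 1660–1715 nm, nudging the 1725 nm peak to a slightly shorter wavelength. Olive oil should have relatively stronger CH₂ features, notably near 1760 nm. The differences will be small but reproducible, and clearest when we subtract one normalised average from the other.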